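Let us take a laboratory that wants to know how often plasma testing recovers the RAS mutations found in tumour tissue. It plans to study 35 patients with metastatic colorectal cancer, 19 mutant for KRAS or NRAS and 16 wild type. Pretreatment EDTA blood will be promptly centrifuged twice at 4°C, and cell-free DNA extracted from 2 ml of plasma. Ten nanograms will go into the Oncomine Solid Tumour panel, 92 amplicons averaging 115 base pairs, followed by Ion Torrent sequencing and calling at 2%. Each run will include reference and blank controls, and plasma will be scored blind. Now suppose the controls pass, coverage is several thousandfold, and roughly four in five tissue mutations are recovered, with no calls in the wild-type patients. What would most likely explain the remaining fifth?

We might first suspect fragmentation, since a template must span both primer sites. Cell-free DNA peaks near 166 base pairs, and tumour fragments are often nearer 145, so roughly a fifth to a third of the molecules covering a site can support a 115-base-pair amplicon. From about 3,000 genome copies, we would still have some 600–900 usable templates, including a dozen or more mutant ones at 2%. The shorter tumour fragments could lower the measured fraction modestly and tip a borderline sample, but mutant fractions vary between patients by orders of magnitude, so this should account for few misses.

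Deep coverage and passing controls argue against assay failure, and prompt double centrifugation limits dilution by leukocyte DNA. What we cannot control is how much DNA each tumour sheds, which can be very little when disease burden is low or metastases are confined to lung or peritoneum. The remaining four or so patients most likely have too little tumour DNA in their plasma to reach the 2% calling threshold.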